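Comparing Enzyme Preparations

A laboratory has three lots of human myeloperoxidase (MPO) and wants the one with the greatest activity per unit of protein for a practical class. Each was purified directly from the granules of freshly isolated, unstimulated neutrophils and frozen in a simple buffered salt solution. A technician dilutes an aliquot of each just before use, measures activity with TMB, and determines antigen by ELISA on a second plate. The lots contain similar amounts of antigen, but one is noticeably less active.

The interpretation of an activity-to-antigen ratio depends on where the enzyme has been. When cultured cells secrete MPO, it spends hours exposed to hydrogen peroxide formed by the cells and by light acting on the medium. Some is irreversibly inactivated yet still registers as antigen. Comparing the intrinsic activity of such samples requires catalase during culture, followed by antibody capture and washing before the assay.

These lots were taken straight from granules and held in buffer. They underwent no conditioning period, so the ordinary calculation applies. Adding catalase would merely consume the peroxide needed for the direct TMB reaction.

Prepare several dilutions of each lot, subtract buffer blanks, and retain readings within the working range of each assay. Convert both signals to concentrations using the same purified reference, and calculate:

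Relative specific activity (%) = 100 × active MPO / total MPO.

If replicate aliquots agree, the low ratio means that the lot supplies less activity per nanogram. The technician should choose the lot with the highest value.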